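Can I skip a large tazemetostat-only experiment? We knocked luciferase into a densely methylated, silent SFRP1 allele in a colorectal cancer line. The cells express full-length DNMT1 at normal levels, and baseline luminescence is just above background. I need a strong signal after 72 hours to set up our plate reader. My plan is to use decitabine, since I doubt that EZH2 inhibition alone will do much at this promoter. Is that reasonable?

Yes, use decitabine. Dense methylation becomes a poor guide to drug response when DNMT1 is scarce and truncated. In such cells, EZH2 inhibition alone can raise a reporter roughly tenfold or more without demethylating it, probably because the damaged protein recruits histone-modifying repressors poorly.

Your cells have normal amounts of full-length DNMT1, so that concern does not apply. Demethylation generally has to come first, and tazemetostat alone should do little. Run a decitabine dose series, divide each signal by the vehicle signal, and choose a well-tolerated dose that gives clear induction.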